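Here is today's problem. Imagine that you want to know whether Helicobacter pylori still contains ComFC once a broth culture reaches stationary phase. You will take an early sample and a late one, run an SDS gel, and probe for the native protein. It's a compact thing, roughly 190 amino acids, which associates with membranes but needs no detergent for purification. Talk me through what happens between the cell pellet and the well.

Most of you said, "Add sample buffer and boil." Perhaps you'd make an exception for a transporter with a dozen helices through the membrane. Well, this little protein needs an exception too. With the antibody for which we know the answer, boiled extract shows no ComFC at all. Unboiled extract shows a faint but real band. Boil your two time points and you could tell me that neither contains the protein.

Why? Nobody knows. It might aggregate, or the antibody might need a fold that heat destroys. Leaving out the heat gets the band back in either case.

So lyse cold, include protease inhibitors, add your buffer and load straight away. Put a deletion strain alongside, because an unboiled protein needn't run where you predict.

What if you have a different antibody, or next year you're studying some other membrane-associated protein? Then you ask the first gel. Run wild type and mutant, each with and without boiling, at equal loads. If heating costs you nothing, carry on heating. If it costs you signal, stay away from the heat block.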